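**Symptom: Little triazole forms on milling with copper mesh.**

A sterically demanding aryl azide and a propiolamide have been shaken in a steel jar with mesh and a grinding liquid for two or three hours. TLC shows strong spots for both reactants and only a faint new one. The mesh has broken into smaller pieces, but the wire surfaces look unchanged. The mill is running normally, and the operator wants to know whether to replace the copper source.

**Likely cause.** The mesh may be supplying too little active Cu(I), and the run is short for hindered reactants. Replacing it now could mean discarding a catalyst capable of several times the present yield.

**Remedy.** Include sodium ascorbate and allow 6–8 h. The reductant can help even with metallic copper, possibly by liberating Cu(I) from surface oxides and keeping it reduced, though the mechanism is not established.

1. Assess the azide's thermal and impact stability before milling again. It must be free of sodium azide, which gives explosive products with both copper and dichloromethane.
2. Clean fresh mesh with 1 M HCl, followed by water and acetone. Cut the dried mesh into 5 mm squares.
3. Combine alkyne (1.0 equiv), azide (1.5 equiv), sodium ascorbate (1.0 equiv) and 8 mg of mesh per milligram of alkyne. For about 0.025 mmol, use a 1.5 mL steel jar and five 3 mm balls.
4. Multiply the total milligrams of solids, counting the mesh, by 0.23 to get the microliters of dichloromethane to add.
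5. Run at 30 Hz, with checks at 3, 6 and 8 h. Stop only when conversion levels off.
6. Recover the mixture in dichloromethane, wash with 1 M HCl, water and brine, and purify by chromatography.

**Confirming the fix.** Follow jars with and without ascorbate by NMR with an internal standard. Inspect the wires for etching, which suggests activation but does not measure it. Rank different copper sources only at matching times, since a higher yield from a longer run does not show a faster catalyst.

**Limits.** Support for this remedy is narrow and confined to milligram quantities, and the copper loading is not optimized. Less hindered substrates or copper vessels may need neither change. Increase scale in stages, using a larger, shielded jar and a fresh time course.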